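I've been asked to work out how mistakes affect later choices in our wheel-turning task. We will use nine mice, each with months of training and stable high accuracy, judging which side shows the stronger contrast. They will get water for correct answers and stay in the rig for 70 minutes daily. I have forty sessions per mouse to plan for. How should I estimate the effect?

Ongoing learning would be the obvious worry, but their performance has already levelled off. What gives me pause is reducing hours of possibly varied behaviour to one number. A response confined to one fraction gets lost when everything else is counted with it. I remember that labelled acetate enters trypanosome fatty acids without detectably raising their carbon-13 content, probably because so much unlabelled material is present.

My responsive fraction would be the engaged trials. The remainder is worse than unlabelled material, because a disengaged mouse chooses the same side over and over. With errors otherwise scarce, those stretches weigh heavily, and I could report that mice repeat mistakes when, while engaged, they switch.

So my primary analysis will separate the states first. I'll fit a hidden Markov choice model from several initialisations, compare one to four states on held-out sessions, and recognise engagement by a steep psychometric curve. Then I'll fit seven lags of wins and errors within each state. I'll check pooled and engaged trials for positive error weights that scarcely decline, and for repetition building over successive errors. Finally, I'll run simulated mice with changing states but no history effects through everything, to see how much switching the sorting alone creates.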